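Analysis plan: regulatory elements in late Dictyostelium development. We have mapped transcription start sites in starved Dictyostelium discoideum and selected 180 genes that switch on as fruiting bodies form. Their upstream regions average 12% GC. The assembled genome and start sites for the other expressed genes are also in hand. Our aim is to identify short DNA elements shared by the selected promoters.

We will run MEME twice, changing only the background: DNA surrounding our start sites, then all Dictyostelium promoters. A matched background alone can conceal real AT-rich elements by making them look ordinary, although the runs may differ little if both backgrounds are similarly AT-rich.

Candidates from either run will be pooled, and composition will be controlled afterwards. We will test for enrichment over 10,000 dinucleotide-preserving shuffles, excess sites relative to an equally long adjacent upstream window, and greater conservation than other promoter bases. Motifs passing all three after multiple-testing correction will receive priority.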